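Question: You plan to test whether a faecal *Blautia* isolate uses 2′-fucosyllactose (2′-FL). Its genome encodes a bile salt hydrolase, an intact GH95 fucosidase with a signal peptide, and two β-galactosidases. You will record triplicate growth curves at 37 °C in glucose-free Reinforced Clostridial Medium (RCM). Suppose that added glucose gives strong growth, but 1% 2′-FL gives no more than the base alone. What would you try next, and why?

Model answer: The experiment varies the food while holding everything around it constant. Such a design cannot separate an organism that lacks a capacity from one that doesn't exercise it in those surroundings. Repetition is no help, since each repeat inherits the same conditions.

The constant here is RCM. Growth on glucose shows that the cells are healthy, but requires no fucosidase. Stopping now could therefore put a capable strain among the non-users.

Basal medium is known to conceal 2′-FL use in *Clostridium perfringens*: strains that look negative in RCM can consume it in yeast-Casitone medium, for reasons not established. Whether *Blautia* behaves likewise needs testing. GH95 alone would be weak grounds, since an internal enzyme needs a fucosyllactose transporter to supply it. This enzyme, however, is predicted to be secreted, so I would change the medium before doubting its activity.

I would run both media for 48 hours with 1% 2′-FL, each with no-sugar, glucose and uninoculated controls. Whatever the curves showed, I would measure acids and examine supernatants by thin-layer chromatography beside 2′-FL, lactose and fucose standards. Accumulation of both products would show only cleavage. Substrate loss with extra growth or acid in either medium would establish use. Until then, I would record "undetermined".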